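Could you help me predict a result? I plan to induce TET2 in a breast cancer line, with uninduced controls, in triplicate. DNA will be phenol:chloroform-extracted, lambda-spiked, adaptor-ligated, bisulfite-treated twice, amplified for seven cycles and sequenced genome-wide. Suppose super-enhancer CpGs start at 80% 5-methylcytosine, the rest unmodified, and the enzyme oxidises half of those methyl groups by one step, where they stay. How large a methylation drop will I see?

The detail that decides this is the single oxidation step. It turns 5-methylcytosine (5mC) into 5-hydroxymethylcytosine (5hmC), and bisulfite sequencing cannot tell these apart. Both resist conversion and are read as C, while unmodified cytosine is read as T. Treating twice improves conversion of unmodified cytosine but does not separate the two marks, and the lambda spike only checks that conversion.

That ambiguity matters little when 5hmC is scarce, but here it hides the entire effect. Your controls will have 80% 5mC and 20% unmodified cytosine. Your induced cells will have 40% 5mC, 40% 5hmC and 20% unmodified cytosine. Both will read as about 80% methylated, so **you will see essentially no drop**, even though true 5mC has halved. A drop would appear only if the marks were oxidised further to formyl- or carboxylcytosine, or were replaced by unmodified cytosine through repair or replication, and you have assumed that they stay put.

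To see the change, split each DNA sample and run oxidative bisulfite sequencing alongside the standard protocol. The oxidation makes 5hmC read as T, so the oxidative libraries should fall from about 80% in controls to about 40% after induction. Subtracting these from the standard readings gives roughly 40% 5hmC in induced cells and near zero in controls. Include a 5hmC-containing spike to check oxidation efficiency, because incomplete oxidation would make the drop look smaller.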